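Does the widest halo mark the strongest bacterial surfactant? On oil-misted agar, it need not. Halo width also reflects how far molecules travel, and a colony with a narrow halo can yield the most active extract, probably because its poorly soluble peptides stay put.

Nor does heavy staining for bacterial products always mark a leaky gut. Healthy African green monkeys can match chronically infected macaques, possibly because their immune cells hold on to the material. Each readout has more than one source.

**Exercise**

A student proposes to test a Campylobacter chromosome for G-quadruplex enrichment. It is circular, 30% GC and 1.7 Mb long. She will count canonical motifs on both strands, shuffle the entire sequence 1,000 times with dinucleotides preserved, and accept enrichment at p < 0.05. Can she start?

**Solution**

Not yet. Her score also responds to how unevenly an ingredient is spread, and any extra source of signal can pass for the intended one. As mobility widens a halo, and retention may deepen a stain, G-rich patches raise the chance motif count. Her shuffle destroys them, so she risks mistaking patchiness for enrichment.

The scale of shuffling can decide this test, since seemingly surplus motifs in low-GC genomes often occupy G-rich patches spanning a kilobase or more. She should also shuffle within consecutive 1-kb windows, keeping dinucleotides and window order, and scan 1,000 such genomes. She can claim enrichment only if the real count is significantly above these.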